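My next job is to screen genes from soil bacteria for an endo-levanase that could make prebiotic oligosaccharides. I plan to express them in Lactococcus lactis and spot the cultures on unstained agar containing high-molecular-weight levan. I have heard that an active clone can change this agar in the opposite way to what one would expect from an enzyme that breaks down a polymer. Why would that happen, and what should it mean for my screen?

The effect is known for BT1760 on levan of about 5 MDa. E. coli BL21(DE3) expressing it without its signal peptide can make a broad cloudy halo containing fructo-oligosaccharides. Concentrated purified enzyme gives a clear centre with a cloudy rim, so cells aren't needed for clouding.

The likely explanation is that partial digestion clouds the agar and further digestion clears it, but I can't treat that as established. Nor can I put the difference between cultures and pure enzyme down to dose alone, since release timing, bacterial products or plate variation could account for it.

Either way, hunting only for clearing could lose me good clones. My host and enzymes are different, so I'll first spot enzyme dilutions, buffer, heat-inactivated enzyme, expressing cells and empty-vector cells on agar with and without levan. I'll watch for two days, then run melted plugs from each kind of zone on thin-layer chromatography (TLC).

Unless clouding needs both active enzyme and levan and comes with oligosaccharides, I'll screen directly by TLC. Provided it passes, I'll keep cloudy and clear clones alike, calling them positive once TLC shows a ladder missing from distant and control agar.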